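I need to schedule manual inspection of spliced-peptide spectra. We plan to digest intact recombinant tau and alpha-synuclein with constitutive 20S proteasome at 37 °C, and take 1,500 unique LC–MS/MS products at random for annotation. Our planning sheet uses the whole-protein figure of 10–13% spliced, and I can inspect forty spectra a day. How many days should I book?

I am borrowing a percentage, which is risky if it depends on a trait that differs between its source and my samples. Estimates of Neanderthal ancestry, for instance, probably rise wherever inherited segments are longer and easier to spot.

Spliced share depends on length too. Products keeping a peptide's original end are about half spliced, versus roughly 13% internally, so a figure from short peptides would overbook my time. But this figure describes whole proteins, and those are what I am digesting. Being recombinant, they also carry no chemical synthesis impurities to be cut into false splices.

I'll use the sheet as the rough guide it is. It predicts 150–195 spliced candidates, so I'll book five days.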